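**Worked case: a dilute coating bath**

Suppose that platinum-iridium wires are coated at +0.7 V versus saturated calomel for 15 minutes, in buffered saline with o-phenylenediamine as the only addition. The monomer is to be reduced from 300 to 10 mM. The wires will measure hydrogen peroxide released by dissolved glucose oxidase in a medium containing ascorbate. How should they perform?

Diluting a film's building material raises a question whenever the film must also capture something, because it can seal while holding little. When glucose oxidase is entrapped during growth, this dilution can cut glucose sensitivity some fiftyfold and leave blocking unchanged. Laboratories differ on this, so makers of such sensors should check their own glucose responses.

That loss, however, requires enzyme to be loaded during deposition. This bath contains none, and the enzyme works in the sample. The film has only to pass peroxide and exclude ascorbate, and a few millimolar monomer makes a good barrier. Use 10 mM, calibrate with peroxide as usual, and expect over 99% blocking of 1 mM ascorbate.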